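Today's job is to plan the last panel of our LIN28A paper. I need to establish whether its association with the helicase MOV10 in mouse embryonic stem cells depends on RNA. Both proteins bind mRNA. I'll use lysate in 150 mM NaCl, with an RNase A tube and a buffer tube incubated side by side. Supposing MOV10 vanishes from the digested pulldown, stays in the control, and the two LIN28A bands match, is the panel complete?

Two mRNA-binding proteins make me think about how an RNase test can mislead. A partner can stay bound after digestion in ordinary buffer and still lose binding when digested in high salt, even though salt alone doesn't remove it. That happens with several partners of overexpressed CERKL, and conceivably with other baits. If I were about to claim RNA independence, I would first want digested and undigested pairs at 150, 450 and 600 mM NaCl.

But in the outcome I'm considering, MOV10 is already gone at 150 mM. The extra tubes are there to find a contribution from RNA that the ordinary digest misses, and this digest would have found it. The control would show that MOV10 doesn't just fall off during incubation. Matching LIN28A bands would rule out a failed pulldown. I would have my answer.

So the work is the usual procedure:

1. I'll make one lysate, save some as input, and divide the rest equally so that both tubes begin with the same complexes.
2. I'll add RNase A to 100 µg/mL in one tube and the same volume of buffer to the other, keeping both at 150 mM NaCl.
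3. I'll incubate them together, immunoprecipitate LIN28A with equal amounts of antibody and beads, and wash them identically.
4. I'll run the input and both eluates on one gel and probe for both proteins, using exposures that aren't saturated.
5. I'll divide MOV10 by LIN28A in each eluate and compare the ratios, then repeat with independent lysates as I would for any panel.

The legend will give the enzyme dose and the salt concentration. If MOV10 disappears with digestion while the bait holds steady, I'll write that its association with LIN28A is RNA-dependent and close the panel without a salt series.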